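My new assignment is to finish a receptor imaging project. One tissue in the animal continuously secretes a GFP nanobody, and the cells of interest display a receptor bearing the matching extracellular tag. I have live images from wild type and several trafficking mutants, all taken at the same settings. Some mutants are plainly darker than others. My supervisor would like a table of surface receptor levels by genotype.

Before filling in any table, I need to know where the light comes from. Nothing washes this label away, so green marks receptor that has visited the surface, wherever it is now. Enough may survive in endosomes to outweigh the membrane.

Calling surface fluorescence S, the uptake rate constant k and the lifetime of internal fluorescence T, I expect a steady-state total of S(1 + kT). Abolishing uptake darkens a cell unless S grows by at least that bracketed factor.

My priority is therefore to compare integrated punctate and diffuse green in wild type. Spots could be surface clusters, so I'll check them against AP-2 and a late endosome marker. I'll also bleach directly tagged receptor, expecting membrane to refill and isolated vesicles to recover poorly.

Next I'll measure intensity and puncta per micron in every genotype. If the signal is mostly internal and both drop, I'll suspect impaired endocytosis, after checking expression and nanobody secretion. Evidence for internal dominance is narrow and indirect. If my signal is mostly on the membrane, a block may brighten it instead.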